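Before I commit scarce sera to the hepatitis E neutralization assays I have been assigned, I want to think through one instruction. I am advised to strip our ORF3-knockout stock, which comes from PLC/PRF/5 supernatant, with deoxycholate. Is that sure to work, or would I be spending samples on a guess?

It is an established fix. These cells release the knockout quasi-enveloped, so neutralizing sera look negative against untreated stock. With the genotype 3c start-codon mutant, stripping leaves infectious capsids that strong rabbit and wild boar sera neutralize at roughly thousandfold dilutions or beyond. The exact settings are workable starting conditions that I may need to adjust, but I have no reason to prove the effect again. I will use 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter, and test my sera against a defined infectious dose of the treated stock.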